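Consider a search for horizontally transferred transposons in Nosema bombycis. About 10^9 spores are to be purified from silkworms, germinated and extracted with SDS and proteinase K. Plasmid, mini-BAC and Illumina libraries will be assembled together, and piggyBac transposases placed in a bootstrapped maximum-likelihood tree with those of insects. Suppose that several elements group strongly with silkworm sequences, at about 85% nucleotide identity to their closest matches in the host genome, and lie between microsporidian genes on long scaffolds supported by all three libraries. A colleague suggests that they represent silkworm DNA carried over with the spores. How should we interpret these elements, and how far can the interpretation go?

These elements are best interpreted as real residents of the N. bombycis genome, acquired by horizontal transfer, most probably from the silkworm or a related insect.

The colleague's suggestion is a natural one, since the spores come from host tissue, but carried-over DNA makes two predictions that fail here. First, it should match the silkworm genome almost perfectly, allowing for strain differences and sequencing error. These elements differ from their closest matches at about one base in seven. Second, it should assemble into separate contigs or lie beside other silkworm sequence. These elements lie between microsporidian genes on long scaffolds. An occasional chimeric clone could create a false join, but it would not recreate the same joins for several elements in three independently made libraries. Contamination therefore does not explain them.

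Ordinary inheritance is also implausible. Microsporidia and insects separated roughly a billion years ago, far too long for transposons to retain 85% nucleotide identity.

The tree sets how far we can go. If the parasite's elements are nested within a well-supported insect clade, transfer from insect to parasite is the favoured direction, whereas a simple sister relationship leaves direction less certain. The silkworm is the obvious candidate donor, although an unsampled moth carrying similar elements would give the same pattern. The 15% divergence suggests that substantial change has accumulated, but it does not date the transfer or tell us whether the elements still move.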